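After a few litres of water, urine is pale and dilute. Analysts allow for this by dividing each compound by osmolality, the total concentration of dissolved particles. But some signals don't dilute, and if osmolality drops to a quarter, an unchanged signal seems to quadruple.

In calcium imaging, the dye Fura-2 is excited at two wavelengths and one signal is divided by the other. They can fade unequally, so a resting cell appears to change. Each method assumes behaviour that its reference doesn't deliver.

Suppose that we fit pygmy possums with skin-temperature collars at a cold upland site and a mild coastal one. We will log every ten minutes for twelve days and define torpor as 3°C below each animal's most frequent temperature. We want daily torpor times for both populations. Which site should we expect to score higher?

Start by matching the parts.

| Case | Reference | What moves it |
|---|---|---|
| Urine | Osmolality | Drinking |
| Imaging | Second signal | Fading |
| Possums | Modal temperature | Prolonged torpor |

You might expect the upland site to score higher. But if its animals are mostly cold, their mode will be cold, and much of their torpor will lie above the cutoff. They could even score lower. This undercounting occurs in bats, while in possums it is a suspicion to test by plotting the mode on each trace. Unlike dye fading, it offers no smooth drift to correct, so a different anchor is needed.

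The reading before evening departure is no sure replacement, because bats at cool sites can have cold skin even then. Borrow their workable alternative: pool each animal's twelve days, find the 80th percentile and subtract 3°C. Check that this percentile sits among truly warm readings. It will do so only if the animal is warm more than about a fifth of the time. For any that aren't, report torpor times as lower bounds before comparing sites.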